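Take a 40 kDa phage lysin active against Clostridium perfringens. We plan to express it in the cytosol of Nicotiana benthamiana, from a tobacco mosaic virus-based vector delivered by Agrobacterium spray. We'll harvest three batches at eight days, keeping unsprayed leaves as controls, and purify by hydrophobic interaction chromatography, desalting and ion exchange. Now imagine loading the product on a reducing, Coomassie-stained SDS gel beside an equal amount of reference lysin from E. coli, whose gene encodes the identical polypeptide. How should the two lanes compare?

SDS unfolds proteins and coats them with negative charge, while the reducing agent breaks any disulfide bonds, so migration depends mainly on chain length. Coomassie then stains roughly in proportion to the mass of protein present. Two preparations of the same polypeptide should therefore look alike unless one host has added or removed enough material to resolve, which at 40 kDa means roughly 1–2 kDa.

We might wonder whether the plant would do that. The usual bulky additions are N-linked glycans, but these are attached in the endoplasmic reticulum. Our lysin is made in the cytosol, without being directed into the secretory pathway, so it will not meet that machinery even if its sequence contains potential glycosylation sites. Likely cytosolic changes, such as removal of the first methionine or N-terminal acetylation, amount to about 131 and 42 Da, far below what this gel can distinguish.

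Visible clipping would require a protease to remove roughly ten or more residues from a substantial share of the molecules. The most active leaf proteases reside in the vacuole and apoplast, apart from our protein during its eight days of accumulation. They meet it mainly when we grind the tissue, and ordinary cold, prompt extraction followed by chromatography keeps that exposure short. We have no particular reason to expect a truncated product.

The viral vector should make the lysin abundant in the extract, and the two chromatographic separations should remove most host protein, including Rubisco, whose large subunit will dominate extracts of our unsprayed leaves at about 55 kDa. Yield may vary among the three batches, but loading equal amounts removes that difference from the comparison.

We therefore expect each lane to show one dominant band at about 40 kDa, with the plant-made lysin running level with the E. coli reference and staining with similar intensity, in all three batches.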